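Dear student,

Measuring a reporter protein's disappearance is meant to tell gene editors how often they have installed a stop signal. But directing the editor's DNA-nicking component to the gene can lower the protein without editing anything. Nobody knows why, and a control aimed nowhere misses it.

Parasitologists face something similar when they test activating domains by attaching them to a DNA-binding protein. That carrier can turn on the reporter unassisted, so a domain may look active while contributing nothing. Both fields need a control that keeps the machinery and drops only the feature of interest.

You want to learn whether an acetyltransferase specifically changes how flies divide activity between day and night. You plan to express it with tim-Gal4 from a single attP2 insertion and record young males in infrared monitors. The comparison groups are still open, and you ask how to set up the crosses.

Your machinery is the production of extra protein in clock cells, and your feature is that protein's identity. Driver-only and UAS-only flies lack both, so relying on them could give your enzyme a function it doesn't have. Indeed, tim-Gal4 can shift day/night activity with quite unrelated proteins, perhaps through the burden of making them, while period and rhythm strength hold steady.

Because your enzyme has no bare carrier to test, use substitutes. Cross the driver to lacZ and luciferase at attP2, in the same background, and record all three crosses with their parental controls. Believe in specificity only if your enzyme consistently differs from both substitutes and its parents.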